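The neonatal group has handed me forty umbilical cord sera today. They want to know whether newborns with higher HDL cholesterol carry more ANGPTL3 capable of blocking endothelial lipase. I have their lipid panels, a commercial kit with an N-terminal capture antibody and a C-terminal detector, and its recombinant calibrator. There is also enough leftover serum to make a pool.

I should measure trimers, putting one N-terminal clone on both sides of the sandwich so that single chains stay silent. The calibrator is probably mostly active trimer, but adult serum seems to hold mainly monomer, which apparently cannot block the lipase. The kit would count that too, perhaps more than doubling my answer. I cannot assume newborns match the sparse adult data, so I will size-fractionate my pool, with and without spikes. Wild-type protein should lift the early trimer peak, and monomeric L124A should lift essentially only the kit's signal.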